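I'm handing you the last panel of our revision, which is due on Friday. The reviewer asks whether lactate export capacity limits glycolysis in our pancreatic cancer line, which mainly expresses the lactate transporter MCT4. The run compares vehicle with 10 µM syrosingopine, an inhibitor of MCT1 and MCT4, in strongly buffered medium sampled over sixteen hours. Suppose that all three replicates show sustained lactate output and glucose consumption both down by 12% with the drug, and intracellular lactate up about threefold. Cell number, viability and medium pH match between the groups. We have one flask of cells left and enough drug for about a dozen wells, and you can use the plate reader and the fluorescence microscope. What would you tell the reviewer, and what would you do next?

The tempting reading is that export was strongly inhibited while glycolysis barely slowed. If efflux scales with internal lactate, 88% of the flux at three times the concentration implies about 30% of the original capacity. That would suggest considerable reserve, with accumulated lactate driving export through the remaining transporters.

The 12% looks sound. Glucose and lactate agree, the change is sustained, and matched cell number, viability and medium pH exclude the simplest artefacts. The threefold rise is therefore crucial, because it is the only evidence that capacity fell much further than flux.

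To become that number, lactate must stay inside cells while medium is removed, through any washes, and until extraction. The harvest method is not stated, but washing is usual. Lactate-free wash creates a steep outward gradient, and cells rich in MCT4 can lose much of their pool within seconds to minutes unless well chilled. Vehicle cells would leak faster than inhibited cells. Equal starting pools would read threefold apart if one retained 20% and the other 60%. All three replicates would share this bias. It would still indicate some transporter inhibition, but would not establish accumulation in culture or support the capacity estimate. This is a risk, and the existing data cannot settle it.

Even a perfect harvest, however, would leave open why glycolysis slowed. These transporters carry protons with lactate, and buffering the medium does not clamp the cytosol. Because phosphofructokinase is steeply pH-sensitive, slight drug-induced acidification could cost 12% of flux even if untreated cells have ample export capacity. Live imaging can test for that and measure transport without any harvest, so the argument need no longer rest on the threefold figure.

The last flask should supply six vehicle and six drug wells, treated as before and loaded with a calibrated ratiometric pH dye. After resting pH is recorded, cells should equilibrate with 30 mM lactate for about five minutes, then be switched quickly to lactate-free solution, with treatment present in both. The initial alkalinization rate times buffering capacity, obtained by ammonium removal, compares permeability under the same driving force.

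Permeability falling far more than flux would indicate reserve, whereas a proportional fall at constant intracellular pH would support export limitation. If the cytosol acidifies, the 12% cannot be assigned to export capacity alone. Results vary between laboratories and cell lines, so this line needs its own check.

Until then, the reviewer should be told that syrosingopine modestly lowers glycolysis, but that export limitation is not established and intracellular acidification remains a possible explanation.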